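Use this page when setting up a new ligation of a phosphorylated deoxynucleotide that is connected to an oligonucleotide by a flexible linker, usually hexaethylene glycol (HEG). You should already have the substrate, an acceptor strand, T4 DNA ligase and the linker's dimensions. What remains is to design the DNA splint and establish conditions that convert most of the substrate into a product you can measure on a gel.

1. Size the unpaired stretch opposite the linker first, because it can decide whether the reaction works at all. Those bases must either lie within the linker's reach or loop out. Multiply the extended phosphate-to-phosphate length by 0.79 to get the typical reach. HEG extends to 24.5 Å and so reaches about 19 Å.

2. Find the number of bases, n, that matches. With m = n + 1, their stacked span is d = √[(3.3m)² + (20 sin(17.3° × m))²] Å. For HEG, choose two, at 18.6 Å. Do not omit the spacer, since that also ligates poorly.

3. Make the bases thymidines. Copying a helix with stacked adenines seems sensible, but six adenines form a stiff stretch of about 29 Å that the linker cannot span. Thymidines can bend aside, and at that length they should give roughly forty times more product. Adenine has the advantage only in a one-base spacer.

4. Set up single-turnover reactions at 20°C, using 3.3 µM substrate, 4 µM ligase, and 1.25 equivalents each of splint and acceptor. Use 33 µM ATP or less. With more, the ligase probably recharges after dissociating and cannot seal the adenylated intermediate.

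5. Resolve timed samples on a denaturing gel and measure substrate, product and adenylate. The adenylate sits about one nucleotide above substrate. If it builds up, reduce ATP, verify pairing or wait longer. If substrate barely reacts, return to step 2.

6. Include a mismatched splint as a specificity control, expecting about a hundredth of the product. Avoid G opposite tethered dT, since that pair can ligate efficiently.

7. Calibrate each tethered base, because dA and dT can lag well behind dC and dG.

8. Test adjacent spacer lengths, especially with another linker. The calculation is approximate and rests on one model system, with no structures to confirm looping. It does not apply to ordinary nicked duplexes.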